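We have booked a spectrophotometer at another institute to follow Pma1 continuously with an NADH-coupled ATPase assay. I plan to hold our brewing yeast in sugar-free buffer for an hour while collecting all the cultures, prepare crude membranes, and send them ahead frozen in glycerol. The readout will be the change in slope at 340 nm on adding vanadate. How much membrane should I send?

Take growing cultures instead, harvest directly from glucose, and prepare and assay membranes there on one day. Expect starvation to cost roughly 80% of Pma1 activity and frozen storage about half, glycerol notwithstanding. Whatever the detector, the remaining vanadate response could be all background.

Record parallel slopes without inhibitor, with 400 µM vanadate and with 40 µM oligomycin. Subtract oligomycin's reduction in rate from vanadate's, counting one ATP per NADH. Colder storage or assaying near pH 6 might give more signal, but verify that with fresh and thawed aliquots before shipping.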